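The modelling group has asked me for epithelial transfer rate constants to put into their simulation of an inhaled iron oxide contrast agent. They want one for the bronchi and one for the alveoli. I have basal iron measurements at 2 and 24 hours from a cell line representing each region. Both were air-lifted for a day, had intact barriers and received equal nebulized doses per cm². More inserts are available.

That day in air stands out, because each line has had time to establish its own liquid covering. Depths could differ severalfold. If I fit only basal iron, any delay from dilution and travel through that liquid will enter the simulation as a property of lung cells.

Before fitting, I need about ten spare inserts per line, sampled without rinsing at exposure time. Ten times the recovered microlitres, divided by area in cm², gives depth in µm. Anything under roughly 10 µm needs confocal imaging or an upper bound. I'll add the nebulizer's measured contribution, then calculate µg/mL as 10 × dose (ng/cm²) / total depth (µm).

I'll repeat both timepoints, assaying two pooled apical rinses, cells and basal medium separately and checking their sum against empty-well deposition. If iron lingers in the deeper liquid and that culture later catches up, my constants are suspect.

The depth explanation is unproven, and there is no validated correction. I'll therefore match depths experimentally, confirm the barriers still hold and see whether the rates still differ before sending any constants.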